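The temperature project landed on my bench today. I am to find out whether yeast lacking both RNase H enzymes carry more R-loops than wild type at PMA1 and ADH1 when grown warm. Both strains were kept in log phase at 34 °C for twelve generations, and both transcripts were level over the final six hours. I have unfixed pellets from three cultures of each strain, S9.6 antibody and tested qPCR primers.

Before thawing anything, I should decide whether unfixed material will do. It would worry me if these genes had been switched on minutes before harvest. S9.6 immunoprecipitation of purified DNA (DRIP) can miss hybrids in that setting despite a good positive control, probably because they do not last through extraction. I would then have to regrow the cells with tagged RNase H1 and do crosslinked ChIP.

But these cultures spent twelve generations at one temperature, and my targets are constitutive genes with steady expression. Nothing here is acutely induced, so ordinary DRIP suits the job and the pellets are fine.

I'll extract the DNA gently, digest it with restriction enzymes and split each preparation, treating one half with RNase H in the tube. After saving inputs, I'll precipitate both halves with S9.6 and amplify the two gene bodies and an intergenic region. Signal that the enzyme removes counts as hybrid. Then I'll compare percent input between mutant and wild type, with each culture as one replicate.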